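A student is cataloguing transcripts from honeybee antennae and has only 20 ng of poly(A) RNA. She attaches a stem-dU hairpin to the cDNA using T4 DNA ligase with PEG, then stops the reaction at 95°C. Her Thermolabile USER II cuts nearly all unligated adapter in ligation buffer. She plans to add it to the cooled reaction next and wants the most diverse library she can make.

**1. Does her control predict success?**

It does not. In a completed, heated ligation, only about a tenth of ligated hairpins are opened, and the rest amplify poorly.

**2. What should she do instead?**

She should first purify on a column that retains short single strands, then digest in fresh CutSmart at 37°C for 15 minutes.

**3. Can she afford the loss?**

She very likely can, since losing roughly 10% buys about eight times more opened template. Trace samples may recover less well, so she should check with a similarly sized oligonucleotide.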